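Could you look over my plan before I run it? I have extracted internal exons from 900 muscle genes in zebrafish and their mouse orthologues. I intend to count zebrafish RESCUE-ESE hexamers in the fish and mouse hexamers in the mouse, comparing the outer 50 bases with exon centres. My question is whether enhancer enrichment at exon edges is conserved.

Validate both lists first, and expect to need one common set. Most zebrafish hexamers are rich in C, poor in A and biased towards amino acids scarce at exon edges, so your plan could manufacture a species difference.

Compare each list's composition with verified enhancers. Obtain amino acid frequency slopes over codons 2 to 34 from each edge, and rank-correlate them with codon enrichment in the hexamers. A positive correlation, despite matching fish and mouse slopes, implicates the list. In that case, try both human and shared motifs throughout, applying the same check, since their performance in fish is unconfirmed.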